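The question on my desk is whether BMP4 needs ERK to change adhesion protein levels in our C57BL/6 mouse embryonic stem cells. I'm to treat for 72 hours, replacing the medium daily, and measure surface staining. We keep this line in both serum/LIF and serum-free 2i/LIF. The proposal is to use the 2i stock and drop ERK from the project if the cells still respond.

Before dropping a pathway, I need to know it was off for all three days. In E14Tg2a cells, 2i doesn't achieve that. CHIR99021 elevates phospho-ERK despite the MEK inhibitor, and the signal is on its way back some eight hours after each feed. That rebound seems to explain why Nanog autorepression survives 2i even though PD0325901 alone eliminates it. I could misclassify the BMP4 response in the same way.

My better starting point is 1 µM PD0325901 in serum/LIF, which keeps phospho-ERK undetectable for 24 hours in E14Tg2a. But ours is another line, and reports from different labs conflict, so I need my own blot. I'll load 2i, serum/LIF plus PD, and untreated serum/LIF, each sampled 2 and 24 hours after feeding, and probe one membrane for phosphorylated and total ERK. If both inhibitor conditions leak, I'll try feeding twice daily and recheck.

I'll start two passages of adaptation now, then compare BMP4 with vehicle within each serum condition. ERK stays in the project unless the response survives verified, continuous suppression.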